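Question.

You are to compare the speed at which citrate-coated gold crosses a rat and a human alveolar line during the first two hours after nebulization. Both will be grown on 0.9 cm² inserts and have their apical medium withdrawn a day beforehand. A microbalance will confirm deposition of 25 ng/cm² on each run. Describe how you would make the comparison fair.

Model answer. Unequal delivery is the usual concern, but the microbalance deals with it.

The subtler issue is that a fixed quantity is applied to specimens whose geometry may differ. It then means something different in each, and geometry leaks into the result. In dopamine transporter imaging, a fixed count of bright voxels covers proportionally less of the rescaled striatum in small-headed people, making their binding look stronger.

Here the fixed quantity is gold per area, and the geometry is the depth of liquid the cells have produced. This can vary severalfold, giving unequal concentrations and travel distances. The deeper culture may consequently appear to transport more slowly, although this explanation is unproven.

I would measure depth at exposure time on about ten unrinsed spares per line. On these inserts, 4.5 µL means 50 µm. After adding the nebulized depth, I would compare starting concentrations, in µg/mL, as 10 × dose (ng/cm²) / total depth (µm). I would then collect two apical rinses, cells and basal medium separately at two and 24 hours. If the deeper culture kept gold on its surface and caught up later, I would repeat at matched depths before attributing the lag to its cells.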